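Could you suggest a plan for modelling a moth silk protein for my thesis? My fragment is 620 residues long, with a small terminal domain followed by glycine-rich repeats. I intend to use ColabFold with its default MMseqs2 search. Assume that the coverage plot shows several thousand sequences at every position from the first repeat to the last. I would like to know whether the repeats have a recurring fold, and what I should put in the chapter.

Go ahead with ColabFold as you intended. The search becomes a problem when it leaves repeats nearly empty of aligned sequences, as happens with the first repeat domain of Bombyx mori fibroin heavy chain. AlphaFold2 then draws an uninformative coil, and a Jackhmmer rerun is needed before interpreting it. Your plot has thousands of sequences throughout the repeats, so you have no shallow alignment to repair.

Keep the fragment whole and unmasked, and predict five models from the MMseqs2 alignment. Relax them with Amber, repeat the prediction in an independent run, and compare the topology of the repeats. Read pLDDT separately for the terminal domain and the repeats, since an overall average can hide a large difference.

A fold that recurs is reproducible, but you would need experimental evidence, such as diffraction or NMR, to claim it as the structure. Coil at this depth would need an explanation other than missing sequences, and real disorder would be one possibility. Use the default alignment, and put the search method, depth and pLDDT for each domain in your chapter.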